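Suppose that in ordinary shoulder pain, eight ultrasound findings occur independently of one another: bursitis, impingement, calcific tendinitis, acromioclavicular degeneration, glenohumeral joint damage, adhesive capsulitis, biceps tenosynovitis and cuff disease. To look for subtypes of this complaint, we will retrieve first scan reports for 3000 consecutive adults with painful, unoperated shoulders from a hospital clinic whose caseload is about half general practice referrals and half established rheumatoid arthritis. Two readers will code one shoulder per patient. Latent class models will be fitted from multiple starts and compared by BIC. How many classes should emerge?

Eight independent findings in a single population need only one latent class, because extra classes improve the fit only by explaining associations. The question is whether any step between patient and model introduces such associations.

Retrieval looks neutral, but consecutive sampling faithfully reproduces a caseload containing two populations. Independence was assumed for ordinary shoulder pain, whereas rheumatoid arthritis attacks synovium and raises the frequencies of glenohumeral damage, biceps tenosynovitis, bursitis and often cuff disease together. As a rough illustration, suppose that joint damage and tenosynovitis each affect 10% of general practice referrals and 45% of rheumatoid patients, independently within each group. Pooled, they coincide in about 11%, against 7.6% expected under independence, a correlation of about 0.15. Across 3000 patients, that pair alone offers roughly 65 to 70 units of deviance improvement. A second class adds nine parameters, costing about 72 BIC units, so several associated findings should clear the penalty comfortably. One class would win only if the two populations had quite similar profiles, which is unlikely in established rheumatoid disease.

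Reporting and coding can also link findings, since a sonographer who sees bursitis may look harder for impingement, and two readers will both inherit that habit. It would have to be strong and consistent to support a further class, and nothing given suggests that. Using first scans and one unoperated shoulder per patient avoids repeated observations and surgical changes, while multiple starts simply help to find the best fit.

Two classes should therefore emerge, one enriched for inflammatory findings and joint damage and one resembling ordinary referrals, with a third possible if rheumatoid severity varies widely. They would reflect the clinic's case mix and would not demonstrate subtypes of ordinary shoulder pain. Rheumatoid status should be recorded and the groups fitted separately, whereupon the general practice patients without rheumatoid arthritis should give one class.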